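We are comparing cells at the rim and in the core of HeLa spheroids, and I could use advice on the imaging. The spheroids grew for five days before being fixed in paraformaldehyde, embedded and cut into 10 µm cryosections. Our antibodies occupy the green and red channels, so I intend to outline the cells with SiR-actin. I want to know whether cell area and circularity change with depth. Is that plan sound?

Your plan is sound. The concern with SiR-actin in HeLa cells is that it stabilises filaments while the cells are alive, which can lead to aggregates and blebs, and verapamil can hasten the blebbing. If you were staining growing spheroids, I would consider the lower-affinity SiR-XActin. You are applying the dye to sections of fixed material, where the cells have no means of responding, and its firm binding will help it withstand your washes.

Complete the antibody labelling, cover the sections with 500 nM SiR-actin for about an hour in the dark, then wash and mount them. No efflux inhibitor is needed.

Choose sections near each spheroid's equator, so that distance from the edge reflects true depth, and avoid folds and tears. Take confocal images under constant settings. For each clearly bounded cell, record its area, its distance from the rim and its circularity, given by 4π × area / perimeter². Finally, compare rim and core within each spheroid, and repeat across independent cultures.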